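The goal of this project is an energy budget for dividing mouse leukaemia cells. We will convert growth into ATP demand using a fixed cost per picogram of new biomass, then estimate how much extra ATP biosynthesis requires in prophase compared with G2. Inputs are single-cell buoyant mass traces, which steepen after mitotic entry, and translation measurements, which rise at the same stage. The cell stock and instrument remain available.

The growth input will be validated before any conversion. Mitotic swelling may bring in ions, and pricing them as macromolecules could create most or all of the apparent extra demand. Higher translation does not rule this out.

We will collect new traces in vehicle and in EIPA, maintained from one to four hours before mitosis. Starting from 10 µM, we will select a dose that suppresses swelling on volume measurements and preserves G2 growth. Ten-minute O-propargyl-puromycin pulses must show that it leaves prophase translation, relative to G2, unchanged.

For each cell, R will be the slope over the first 15 mitotic minutes divided by that over the last 30 G2 minutes, each normalised to mean mass. Extra demand per unit mass will be G2 demand × (mean inhibited R − 1). The vehicle-minus-inhibited difference will be listed as swelling-associated and excluded from biomass costs.

Translation will be reported separately, since net mass misses protein that is degraded or secreted. If EIPA reduces translation, we will withhold the estimate. No fixed discount will be substituted, because stocks differ and evidence for this control is thin.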